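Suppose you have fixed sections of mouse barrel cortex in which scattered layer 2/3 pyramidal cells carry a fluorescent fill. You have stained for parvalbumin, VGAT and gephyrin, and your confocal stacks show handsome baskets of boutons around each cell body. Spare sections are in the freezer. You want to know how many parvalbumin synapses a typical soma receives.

Don't make gephyrin the entry requirement. Roughly a fifth to a third of real somatic inhibitory synapses show none, and with confocal intrabody imaging, over half of touching parvalbumin boutons can look negative. Demanding it lowers your count and favours large boutons. Touch alone, however, admits bystanders. So stain those spare sections for GABA-A receptor α1 too, and count parvalbumin-positive, VGAT-positive boutons with receptor between bouton and soma. Score gephyrin afterwards, separately. Laboratories disagree about this gap, so check some of your negative contacts by array tomography or serial electron microscopy.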